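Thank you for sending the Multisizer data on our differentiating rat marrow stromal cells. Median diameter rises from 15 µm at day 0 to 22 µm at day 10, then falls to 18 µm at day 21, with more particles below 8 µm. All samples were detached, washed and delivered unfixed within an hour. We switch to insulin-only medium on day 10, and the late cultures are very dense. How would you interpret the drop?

The drop most likely reflects loss of the largest adipocytes during preparation, so I wouldn't interpret it as shrinkage yet. I would consider these explanations, in order:

1. Large cells ruptured or floated away. Dense cultures take more force to detach, and released droplets and debris would explain the particles below 8 µm. Gentle collagenase digestion and wide-bore tips should help. Cultured adipocytes may pellet or float, so pool the pellet with any floating layer and compare its sizes with an unspun, well-mixed aliquot.
2. Small particles pulled the median down. Recalculate all time points with the same cutoff, around 10 µm, and compare the 90th percentiles. If the median recovers and the upper tail is intact, debris explains the drop.
3. Undifferentiated cells kept multiplying. This would give a growing peak near 15 µm with large cells preserved in absolute numbers, so report the populations separately.
4. Some cells really lost lipid on insulin alone, which can happen with incompletely committed marrow cells. Longer induction or continued 1 µM rosiglitazone would be worth testing then.

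The quickest check is to photograph a day 21 well before detachment, then examine the suspension and washes with BODIPY and Hoechst. Large adipocytes that disappear during harvest, leaving droplets without nuclei, confirm handling loss.

For the next run, add day 14 and image sister wells throughout. If losses persist, size the cells in place, or ask about osmium fixation before counting, which stabilizes adipocytes but requires strict fume hood handling.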